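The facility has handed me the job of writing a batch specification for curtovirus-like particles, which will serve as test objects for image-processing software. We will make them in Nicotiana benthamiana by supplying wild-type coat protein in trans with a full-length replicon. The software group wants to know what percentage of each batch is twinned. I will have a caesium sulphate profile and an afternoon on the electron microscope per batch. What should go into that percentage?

My first thought is to divide pairs by total particles, but that would overstate it. Wild-type geminivirus coat proteins expressed in trans with a full-length replicon in leaves make many doubles, two isometric shells lying side by side, along with true geminates. The familiar picture of essentially all geminates comes from wild-type infection. Doubles occur with proteins from three genera supplied in trans, so I should expect them in our batches.

Could a sharp gradient peak vouch for the material? It would show that particles have formed, but density mostly follows protein and nucleic acid content. Some Ageratum yellow vein virus interface mutants band like wild type while making no detectable geminates. I will use the profile to choose fractions and get the percentage from the junctions.

For the grids, I will dialyse the peak fractions and put 10 μL on glow-discharged formvar/carbon for 5 minutes. Three washes on water follow, each lasting 15–20 seconds, and then 15 seconds in 2% uranyl acetate. After blotting and air drying, I will image at a magnification that clearly shows where the halves meet. Every batch gets the same treatment, and a colleague can code the files so that I do not know which one I am scoring.

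The counting rule will affect the number most. I will call a pair geminate only if the boundary between its halves is straight and spans the full width. Adjacent rounded shells go in a doubles column, and lone shells go in a singles column.

Since this is wild-type protein, I expect some true geminates, and finding none would send me back to troubleshoot the preparation. The specification will define percentage twinned as 100 × geminates/(geminates + doubles + singles), counting each pair as one object, and will list doubles on a separate line.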